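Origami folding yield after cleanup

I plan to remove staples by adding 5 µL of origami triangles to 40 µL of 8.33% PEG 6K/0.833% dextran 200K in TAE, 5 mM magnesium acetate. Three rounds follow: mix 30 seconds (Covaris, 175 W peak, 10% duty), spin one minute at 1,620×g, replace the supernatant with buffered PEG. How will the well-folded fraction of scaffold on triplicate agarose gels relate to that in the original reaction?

Let's track the scaffold, which starts mostly in folded triangles, with some in misfolded forms and aggregates. All of these are large and should favour the dextran phase, while free staples leave with the PEG. If partitioning were all that happened, we would lose some material but keep roughly the same well-folded fraction.

Could crowding or spinning deform the triangles? A minute at 1,620×g puts negligible force on them, and with 5 mM magnesium maintained, concentration into dextran droplets should leave them folded.

The mixing step is much harsher. A Covaris is a focused ultrasonicator, and 175 W peak at 10% duty is a standard setting for shearing DNA. We are applying an average of 17.5 W to a tube holding 45 µL, for 90 seconds in total. In a suitable tube, that cuts genomic DNA to roughly a few hundred base pairs by cavitation. A compact triangle may resist better than a long duplex, and the vessel and viscosity will affect the dose, but we cannot expect a thin DNA sheet roughly 100 nm across to be protected. Once it tears and the scaffold breaks, it cannot recover.

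Where do the pieces go? Large fragments stay in the dextran and run as a smear or faster species, or clump near the well. Small ones can leave with the supernatant. Because that discarded scaffold drops out of our denominator, the gel may understate the damage, as it will if nicked or partly torn triangles run with intact ones.

We should expect a well-folded fraction substantially below that of the original reaction, with a weak or possibly absent triangle band. The exact loss needs measuring. To preserve the fraction, we should replace the Covaris step with brief vortexing, flicking or inversion, which readily disperses these phases. Running the input beside gently mixed and sonicated samples, corrected for volume, would show the difference.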